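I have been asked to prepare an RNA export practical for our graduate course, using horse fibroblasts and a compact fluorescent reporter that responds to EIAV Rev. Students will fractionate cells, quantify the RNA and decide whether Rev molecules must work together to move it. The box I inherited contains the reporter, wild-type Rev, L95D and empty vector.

What would failure with L95D tell them? Very little, because it also loses nuclear localization and would fail even if this RNA tolerated poor multimerization. I need to append a C-terminal SV40 nuclear localization signal, accepting partial rescue, or make E109K, which localizes properly but keeps some self-association. I will check staining and self-association in these fibroblasts, then confirm that a short control works while a long one suffers. Since dependence generally grows with length, introns included, I will have students draw conclusions only about the RNA they measured.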